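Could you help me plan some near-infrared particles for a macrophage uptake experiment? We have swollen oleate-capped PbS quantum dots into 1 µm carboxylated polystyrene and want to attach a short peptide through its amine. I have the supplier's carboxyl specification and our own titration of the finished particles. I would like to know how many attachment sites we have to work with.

Neither number establishes that. Oleate-coated dots tend to stay at the surface, where they can remove roughly two-thirds of usable sites even as titration increases. Whether PbS does this equally is uncertain, so test your finished particles beside unloaded ones.

Attach the cleavable reporter N-APPA to saturation with EDC/sulfo-NHS, including no-EDC controls. Wash, reduce with TCEP, spin out the particles and measure the released 2-thiopyridone at 343 nm. Divide blank-corrected absorbance by 8,000 M⁻¹cm⁻¹ and path length to get molarity, then convert to nmol/mg using total supernatant volume and particle mass. Peptide loading may be lower still.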